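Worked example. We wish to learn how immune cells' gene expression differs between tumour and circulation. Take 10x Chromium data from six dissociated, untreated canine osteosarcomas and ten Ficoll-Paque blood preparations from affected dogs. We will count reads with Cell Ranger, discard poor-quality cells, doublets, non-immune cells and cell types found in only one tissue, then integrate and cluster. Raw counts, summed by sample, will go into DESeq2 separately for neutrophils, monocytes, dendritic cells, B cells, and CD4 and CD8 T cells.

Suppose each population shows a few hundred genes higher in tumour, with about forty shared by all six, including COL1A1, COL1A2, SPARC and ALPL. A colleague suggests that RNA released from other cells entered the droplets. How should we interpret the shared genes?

COL1A1, COL1A2, SPARC and ALPL are abundant in bone-forming tumour cells, and six distinct immune populations are unlikely to switch them on together. Dissociation releases tumour RNA, which enters droplets alongside intact cells, whereas blood has no comparable source. Removing doublets and non-immune cells leaves that RNA behind, and summing counts preserves it, so DESeq2 reports a consistent tissue difference. We should estimate each sample's background from empty droplets, correct it with SoupX or CellBender, and repeat the comparison, checking the population-specific lists too. Some shared genes may reflect real responses, but the bone and matrix genes should be read as ambient tumour RNA, as our colleague suggests.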